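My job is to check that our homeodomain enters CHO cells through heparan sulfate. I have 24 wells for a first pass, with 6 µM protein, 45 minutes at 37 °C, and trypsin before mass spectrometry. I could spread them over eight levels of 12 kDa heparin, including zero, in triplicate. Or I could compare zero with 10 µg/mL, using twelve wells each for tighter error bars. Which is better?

Choosing one dose assumes that the response only goes one way. But this inhibitor can grip several molecules at a time, and an inhibitor like that, when overloaded, may knit them into aggregates. It then creates a new kind of cargo while removing the old one.

What would my loading be? Ten divided by twelve gives 0.83 µM chains, so about seven proteins for a chain that holds three. In that range heparin can push homeodomain uptake up severalfold, probably because cells endocytose the large complexes. I could end up with a very precise increase that seemed to contradict heparan sulfate dependence. I can't count on an increase either, since results vary between labs and another cationic peptide is inhibited at low doses.

So I'll run the series: 0, 3, 6, 12, 24, 50, 100 and 150 µg/mL. Sites equal protein near 24, and the top two doses pass the 72 needed for one chain per protein, where I expect inhibition. Replicate numbers can wait until I've located any crossover.

The mixtures go on unfiltered, with aliquots of 0, 6 and 100 kept for light scattering. I'll repeat any enhancing dose at 4 °C with its own cold control, expecting inhibition, and at 37 °C with a 20-residue fragment, expecting no boost.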